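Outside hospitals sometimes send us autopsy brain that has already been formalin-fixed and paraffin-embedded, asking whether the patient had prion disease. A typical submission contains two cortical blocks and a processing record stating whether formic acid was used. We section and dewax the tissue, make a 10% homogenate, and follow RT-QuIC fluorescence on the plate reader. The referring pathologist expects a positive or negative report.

Concentrated homogenate from dewaxed brain can give a signal even when the patient had no prion disease. At 10⁻² to 10⁻³ tissue, this matters more than inhibition. Not every laboratory encounters it, so our own controls must guide us.

1. **Use two new blades per block.** Deface with the first and collect with the second. The exposed face may carry prions from earlier cutting, which the trimming blade can pick up.
2. **Label tubes by tissue dilution.** The 10% stock is already 10⁻¹, and overlooking this causes a tenfold error.
3. **Titrate a reference panel from 10⁻² through 10⁻⁸.** Include weak positives to reveal lost sensitivity and dozens of negatives to catch infrequent reactions. Match their processing, especially formic acid, which weakens seeding.
4. **Recut and retest any reactive negative before choosing settings.** Follow step 1. Otherwise, contamination may push you into diluting further than necessary.
5. **Adopt the one dilution with the clearest separation.** Try 10⁻⁴ first, taking stock 1:1,000 into PBS containing 0.1% SDS and N-2. Load four wells with 2 µL into 98 µL each. This starting value rests on limited experience with frontal lobe and does not apply to frozen tissue or fluids.
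6. **Fix the cutoff and reader settings.** Average the four peak readings per sample, then take the negatives' mean plus five standard deviations. Changing the gain would invalidate this number.
7. **Verify with a second panel of known samples.** Settings tend to look best on the samples used to pick them.
8. **Report positive only if the average passes the cutoff and two or more wells rise.** One bright well can inflate an average.
9. **Follow a solitary rising well with four more, and review all eight.** Also recut suspect blocks with new blades. Chance reactions may disappear, but carry-over can survive both repetition and fresh homogenisation.
10. **Request confirmation, such as immunohistochemistry, for signal limited to 10⁻² or 10⁻³.** Weak disease and spurious reactions overlap there.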